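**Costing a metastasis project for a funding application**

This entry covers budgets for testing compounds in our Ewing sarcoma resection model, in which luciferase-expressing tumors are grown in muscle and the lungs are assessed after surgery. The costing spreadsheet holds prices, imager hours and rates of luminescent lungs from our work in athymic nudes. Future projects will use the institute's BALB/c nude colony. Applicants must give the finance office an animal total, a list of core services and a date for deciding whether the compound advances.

1. **Cost histology for every mouse as the primary endpoint.** This matters most. Changing strain can shrink metastases below the imaging threshold while leaving them about as common. A budget built on the spreadsheet's rates could buy two arms of dark lungs and lead us to drop a useful compound.

2. **Enter 50–60% as provisional control incidence, and expect almost no luminescence.** These are rough figures from a narrow evidence base, and other labs' findings vary, so make the final order conditional on a local check.

3. **Fund that check with about ten untreated mice.** Add an athymic group if possible. Resect at a common volume of 0.8–1 cm³ so that the hosts are comparable. Late surgery dates warn of smaller deposits. Do not budget extra weeks in place of pathology, since the signal may never appear.

4. **Include imaging, fixation and evenly spaced H&E levels for all lungs.** Normal-looking tissue can contain micrometastases. Request incidence, focus number and lesion size separately, because they need not change together. Allow for human tumor marker staining of uncertain foci.

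5. **Reserve money to test both readouts.** The proportion of histology-positive lungs that glowed shows whether imaging is usable. Deeper cuts from negative blocks show whether sectioning misses lesions, in which case levels must be closer.

6. **Calculate animals from histological incidence.** With control rate a, treated rate b and mean m, use n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)². This provides 80% power at two-sided 5% significance. Allow about 23 per arm for 60% versus 20%, or 42 for 60% versus 30%. Add expected losses, because these are evaluable animals.

7. **Set the decision date after slide reading.** Imaging alone may miss a real benefit. If the project depends on imaging, price athymic nudes instead, since it already works in them.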